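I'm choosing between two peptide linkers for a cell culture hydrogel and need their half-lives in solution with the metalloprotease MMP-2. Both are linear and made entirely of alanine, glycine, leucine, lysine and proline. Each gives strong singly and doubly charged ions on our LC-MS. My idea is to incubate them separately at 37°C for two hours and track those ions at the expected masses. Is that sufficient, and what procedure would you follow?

Yes, those ions are sufficient. Extra channels become necessary when a peptide has readily oxidized residues, above all methionine, because part of the uncut material can gain oxygen and seem to have been digested. In that situation you would count the oxidized chains together with the original ones. None of your five amino acids oxidizes readily under these conditions, so the ordinary parent-loss assay applies.

1. Prepare both linkers at the same concentration in the same assay buffer, with a stable internal standard. Set up a tube of each without protease, and another containing protease and an established MMP-2 substrate.

2. Draw the starting samples, then add equal amounts of active enzyme to the digests. Sample again at 10, 20, 40, 80 and 120 minutes. Stop each portion, including the starting one, in a matching volume of 0.5 M EDTA.

3. Take a broad scan of the earliest and latest samples to confirm the parent peaks and locate the cleavage products. Divert the early salt peak to waste.

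4. Follow each linker at m/z = (M + 1.007z)/z, where M is its mass and z is 1 or 2. Include channels for the standard and a prominent product.

5. Combine the two parent ion areas and divide by the area of the standard. The surviving fraction is this quotient divided by the quotient for the starting sample.

6. Verify that products grow as the linker disappears. If it vanishes without products, or also declines without protease, check for sticking to the plastic. If nothing changes, confirm that the established substrate was cut before calling the linker resistant.

7. For a declining linker, plot the natural logarithm of the surviving fraction against time. A straight line has slope −k, and the half-life is 0.693/k.

Repeat with independent incubations, and choose the linker whose rate better suits how quickly you want the gel to degrade.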